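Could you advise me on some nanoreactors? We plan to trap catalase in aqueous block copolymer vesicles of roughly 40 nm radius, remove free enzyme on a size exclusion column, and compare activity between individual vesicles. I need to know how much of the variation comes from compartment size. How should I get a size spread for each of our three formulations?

Free protein might be expected to confuse the sizing, but your column takes care of that.

What matters is that a width will feed a calculation. Widths inferred from a blended signal, with big objects counting far more than small ones, can be badly wrong even when they repeat well.

The handiest figure, the polydispersity index (PDI) from light scattering, probably suffers in this way. Since volume goes as radius cubed, you could attribute far too much or too little of the variation to size.

So do not use √PDI as your spread, or assume that anything under 0.1 is uniform. Even 0.08 versus 0.13 can misorder formulations. Check each by transmission electron microscopy for spheres among the vesicles. Then measure small-angle X-ray scattering at about 1% w/w, getting below q ≈ π/R, near 0.08 nm⁻¹ for your radius. Fit radius and wall thickness with separate Gaussians, allow for instrumental smearing, and calculate your range of compartment volumes from those fitted distributions.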